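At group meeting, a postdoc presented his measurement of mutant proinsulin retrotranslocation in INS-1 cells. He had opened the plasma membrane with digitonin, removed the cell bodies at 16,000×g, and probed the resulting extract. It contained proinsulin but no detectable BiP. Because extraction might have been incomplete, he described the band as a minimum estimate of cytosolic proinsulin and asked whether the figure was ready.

Checking BiP is the natural first move, but it reports ER rupture and can overlook cargo-filled vesicles, which escape this spin. His supposed minimum is really a ceiling on the free proinsulin extracted, and the entire band could be enclosed.

He should clear the extract at 100,000×g for 30 minutes at 4°C and blot every fraction for proinsulin and ERGIC-53. He should then expose both supernatants to trypsin, using added Triton X-100 to confirm digestibility. Only proinsulin that stays in the ERGIC-53-free supernatant and is digested without detergent counts as free.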